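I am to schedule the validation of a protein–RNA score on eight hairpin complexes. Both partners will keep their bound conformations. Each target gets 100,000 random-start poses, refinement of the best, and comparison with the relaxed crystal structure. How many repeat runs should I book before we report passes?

RNA flexibility is the obvious worry, but bound conformations already fit together. What bothers me is that only one contestant is told where to start. Brief searches stay near their origins, so hard-to-reach rivals can be absent from every repeat, and agreement then looks like completeness.

My crystal pose has that head start, so I could certify a score that really prefers a wrong RNA placement. For protein pairs, random-start RosettaDock can overlook deeper false funnels at this very scale. For RNA it is my suspicion, which a different search should test.

Split-half comparisons and extra polishing cannot exclude basins I never entered. I'll book four independent replica-exchange runs per target instead, starting with one pilot complex to tune three temperatures from mostly bound to mostly unbound. I'll refine all the reasonably scoring poses from the cooler two, using the reference's protocol. A clearly deeper wrong funnel means failure. A provisional pass needs repeated binding and unbinding, agreement between runs and a clearly lowest native. Anything else I'll report as inconclusive.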